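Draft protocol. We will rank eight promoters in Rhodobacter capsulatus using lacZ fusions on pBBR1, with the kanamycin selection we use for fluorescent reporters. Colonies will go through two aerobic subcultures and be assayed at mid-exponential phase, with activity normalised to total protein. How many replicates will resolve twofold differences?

Comments. Unequal harvest density is the obvious worry, but normalising to protein covers it. More important is that the cells must carry something costly through many divisions, with no check that they still have it. Any that escape the cost can outbreed the rest. In yeast editing with plasmids that repeat a promoter, large colonies tend to be unedited, probably because they have discarded the editing machinery and kept the marker.

Here the escapers would be plasmid-free cells that the antibiotic fails to stop. They would add protein but no enzyme, so a strong, costly promoter could look weak in every replicate.

For your species this is only a suspicion. In Rhodopseudomonas palustris CGA009, however, gentamicin is the default, because kanamycin maintains pBBR1 with the red reporter mRFP but leaves under one plasmid per chromosome with lacZ cargo or an RSF1010 origin, possibly through weak killing. Settle the marker before the replicate count.

1. Time how quickly each antibiotic arrests your wild type, then plate without drug and allow ten days for survivors.
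2. Pilot the actual lacZ fusions with both markers, following the full subculture schedule.
3. Divide marker copies by copies of a single-copy chromosomal gene, using qPCR. If the ratio is below one, change the marker.
4. Estimate replicate numbers from independent transformants of the version that passes.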